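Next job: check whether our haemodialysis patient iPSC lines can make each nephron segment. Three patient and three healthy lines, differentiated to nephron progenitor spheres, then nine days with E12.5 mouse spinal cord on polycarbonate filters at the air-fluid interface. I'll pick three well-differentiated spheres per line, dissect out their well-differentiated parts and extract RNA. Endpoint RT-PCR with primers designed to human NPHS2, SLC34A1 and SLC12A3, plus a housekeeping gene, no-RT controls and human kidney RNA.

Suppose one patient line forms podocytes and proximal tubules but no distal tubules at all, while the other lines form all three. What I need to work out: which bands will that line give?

NPHS2 reports podocytes, SLC34A1 proximal tubules and SLC12A3 distal convoluted tubules. The question is whether anything could supply an SLC12A3 band when distal tubules are absent.

Mouse spinal cord may be carried into the dissected tissue, and primers designed to human sequences can amplify mouse orthologues. However, a false band would require both cross-priming and appreciable Slc12a3 RNA in that tissue. This transcript is strongly restricted to the distal convoluted tubule, so a little embryonic cord is an unlikely source. Carryover could more plausibly contribute to the housekeeping band, which would not alter the segment pattern.

Choosing the best parts of the best spheres could exaggerate how efficiently a line differentiates, and endpoint PCR can give a convincing band from a small population. That would conceal a partial defect, but this line has no distal tubules at all, and selection cannot enrich cells that do not exist. Podocytes and proximal cells should yield at most a trace of SLC12A3 at excessive cycle numbers, while the no-RT controls cover genomic DNA.

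The line should therefore give NPHS2, SLC34A1 and housekeeping bands, with no SLC12A3 band. Human kidney RNA should give all four, and the no-RT controls none. The other five lines should also give all four, although SLC12A3 may be faint because distal segments are still immature at nine days. Their positive bands in the same run are what make the missing band interpretable as a distal defect.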